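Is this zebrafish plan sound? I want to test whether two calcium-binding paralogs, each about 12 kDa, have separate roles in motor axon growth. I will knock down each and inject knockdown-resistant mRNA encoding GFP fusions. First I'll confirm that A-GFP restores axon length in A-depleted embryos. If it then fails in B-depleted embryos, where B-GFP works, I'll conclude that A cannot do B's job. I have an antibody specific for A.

Add an mRNA encoding untagged A. Your first check would establish that A-GFP can do A's job at the injected dose, which leaves open whether it can do everything native A can.

In cultured mammalian cells, a small actin-binding protein with a larger fluorescent tag can rescue its own knockdown yet fail to replace a paralog that the untagged protein does replace. How often other fusions behave this way isn't established, so for your proteins in fish it is a risk to check.

Inject untagged A and A-GFP into separate groups of B-depleted siblings, keeping control, unrescued and B-rescued groups. Test untagged A in A-depleted embryos too, and compare both forms on a blot with your antibody.

If only untagged A restores axon length after B depletion, conclude that A substitutes at that dose. Should it also be more abundant, match the levels before blaming GFP. Claim a B-specific role only if untagged A is adequately expressed, rescues its own knockdown and still fails where B works.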